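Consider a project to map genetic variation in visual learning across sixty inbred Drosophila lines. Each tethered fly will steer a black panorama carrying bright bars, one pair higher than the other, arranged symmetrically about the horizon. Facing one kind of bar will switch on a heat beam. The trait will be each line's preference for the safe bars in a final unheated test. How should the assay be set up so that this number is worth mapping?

Start from the score, which is (time facing safe bars − time facing punished bars) / total time. During training, a fly can earn a high score just by turning away when it gets hot. Evidence of memory must therefore come from the unheated test.

That test score depends on the display as well as the animal. On black, memory for bars differing in vertical position changes with their average elevation and peaks at roughly +10°. A symmetric layout averages 0°, so capable lines can score poorly. If many sit near zero, there is little real variation to map, and adding flies only measures those small scores more precisely. Checking spontaneous discrimination will not expose the problem, as it shows no clear change with elevation.

Some or all of the effect comes from where the bars land on the eye. It follows that inconsistent mounting can add noise, and that lines mounted at different pitches could appear to differ in memory. Finally, the +10° figure comes from young females of one wild-type strain viewing backlit prints, and your lines may peak elsewhere.

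These facts give the procedure.

1. Set each head to 0° pitch under a scaled eyepiece, holding the clamp as it will sit in the rig.
2. Make two panoramas with identical bars and separation, one averaging 0° and the other +10°. Bars 20° apart would be centered at −10° and +10° in the first, and at 0° and +20° in the second.
3. For several representative lines, train interleaved groups on the two panoramas and compare their unheated scores.
4. If neither gives memory, try averages from −20° to +30° in 10° steps, using separate flies at each.
5. Confirm the best elevation in new flies, since picking the highest score favors lucky groups.

Then phenotype all sixty lines at that confirmed elevation, with every head level.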